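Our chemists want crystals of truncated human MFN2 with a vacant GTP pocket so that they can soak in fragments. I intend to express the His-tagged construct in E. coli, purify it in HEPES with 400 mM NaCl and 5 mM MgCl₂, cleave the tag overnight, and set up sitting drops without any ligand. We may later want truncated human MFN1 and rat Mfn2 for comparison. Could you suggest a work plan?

Change the purification before you set any drops. With those buffers, MFN2 holds on to nucleotide from E. coli and emerges mostly as a dimer. The crystals will contain GDP even though you added none, and it will be sitting in the pocket your chemists want to explore.

High salt without magnesium gives monomer that crystallizes with the site vacant. Leaving out magnesium may relax the hold on nucleotide while salt loosens the dimer, but you would follow the same steps whichever contributes more.

1. Make your lysis buffer and all three nickel buffers, for binding, washing and elution, with 1 M NaCl at pH 7.5 and no magnesium.
2. Give the eluate an overnight dialysis against magnesium-free 800 mM NaCl. Check the recipe for your protease buffer as well, so that tag cleavage does not bring magnesium back early.
3. Move to 20 mM HEPES at pH 7.5, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT on the gel filtration column.
4. Take a known amount from the peak, denature it, spin out the precipitate, and analyze the supernatant by HPLC at 254 nm beside GDP and GTP standards.
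5. Confirm by SEC-MALS that an untreated sample is monomeric. Do this in addition to the HPLC, because a GDP-bound monomer would pass a size check.
6. Screen for crystals, and inspect the pocket in an unsoaked structure before committing fragments.

If you follow up hits in solution, fit the number of sites. The emptied protein's apparent nucleotide capacity is sometimes only around half of what its concentration predicts.

For the later comparisons, your original buffers will do for truncated human MFN1. Rat Mfn2 may or may not retain nucleotide, so put an ordinary batch through steps 4 and 5 and try this route if it does. For the fragment campaign, make up the magnesium-free 1 M NaCl buffers and start from a fresh pellet.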